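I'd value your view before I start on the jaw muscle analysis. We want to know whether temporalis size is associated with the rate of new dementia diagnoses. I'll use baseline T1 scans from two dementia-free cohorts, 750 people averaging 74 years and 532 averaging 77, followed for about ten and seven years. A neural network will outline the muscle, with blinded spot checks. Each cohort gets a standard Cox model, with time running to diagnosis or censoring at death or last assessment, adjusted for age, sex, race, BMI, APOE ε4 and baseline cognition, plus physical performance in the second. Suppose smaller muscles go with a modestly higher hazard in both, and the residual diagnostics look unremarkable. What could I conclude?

The number starts as muscle, whose size reflects skull size and chewing as well as general health. Tooth loss or early dementia could shrink it years before diagnosis. Either might explain a modest association, and baseline cognition only partly accounts for early disease. That limits a causal reading, but you are asking about association.

The muscle then becomes an outline. Some may fall outside the scan or be removed by defacing, while fat within it may be counted as muscle. To create your result, such errors would have to track future dementia in both cohorts. Head motion could do so slightly, but your spot checks should reveal gross failures, and the remaining error is more likely to weaken the association.

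Finally, each measurement is attached to someone who is diagnosed, dies or leaves. People with small muscles probably die sooner, but censoring at death is appropriate for the diagnosis rate among those still alive and dementia-free. It would mislead only if you translated that rate into cumulative risk. Some cases will also go unrecorded, and if frail, declining people miss assessments most often, that would tend to hide your association.

You could conclude that smaller temporalis size is associated with a modestly higher rate of dementia diagnosis, after adjustment for your covariates, in two older cohorts. Report each estimate as a cause-specific hazard ratio with its confidence interval. The result would not establish that muscle loss causes dementia, or that the measurement usefully improves individual prediction.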